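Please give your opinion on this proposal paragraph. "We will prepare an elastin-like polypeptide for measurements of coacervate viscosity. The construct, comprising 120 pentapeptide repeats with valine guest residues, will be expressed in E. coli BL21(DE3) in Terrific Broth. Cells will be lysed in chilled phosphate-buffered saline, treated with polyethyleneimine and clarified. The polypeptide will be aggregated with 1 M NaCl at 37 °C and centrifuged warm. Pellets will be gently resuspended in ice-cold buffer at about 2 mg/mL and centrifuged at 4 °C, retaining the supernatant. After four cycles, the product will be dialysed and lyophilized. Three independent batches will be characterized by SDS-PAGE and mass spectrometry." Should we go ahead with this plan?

Everything in this purification depends on the polypeptide crossing its transition in both directions, so I will start with the temperatures. A chain of 120 valine pentapeptides is about 50 kDa, making 2 mg/mL roughly 40 µM. My rough estimate for its transition in saline at that concentration is 25 to 35 °C, and 1 M NaCl should lower it substantially. The warm spin should therefore collect it, while ice-cold buffer leaves a comfortable margin for redissolving it. Salt carried over in the pellet should be diluted too far to threaten the cold spin.

I wonder next about losses during lysis. The polypeptide may coacervate inside the cells, but this is reversible, and chilled lysis should return it to solution before clarification. Polyethyleneimine precipitates nucleic acids and acidic proteins, and the uncharged repeats give it little to bind. Residual polyethyleneimine could affect viscosity, but it should mostly remain in the high-salt supernatants discarded over four cycles. Irreversibly aggregated host proteins should leave in the cold pellets.

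Could the material be altered before it is measured? This disordered sequence has no fold to lose during lyophilization, and it normally redissolves in the cold. Dialysis removes the purification salt that would otherwise shift the phase boundary. Truncated chains would matter, since viscosity depends on length, but BL21(DE3) lacks two major proteases and the planned analyses should reveal substantial truncation. These polypeptides can stain weakly and migrate anomalously on gels, yet mass spectrometry establishes the size independently.

None of these risks looks large enough to justify altering the paragraph. The construct suits the salt and temperatures chosen, and the correct fraction is kept at each spin. I am fairly confident that it will yield material suitable for viscosity measurements, and I would go ahead as planned.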